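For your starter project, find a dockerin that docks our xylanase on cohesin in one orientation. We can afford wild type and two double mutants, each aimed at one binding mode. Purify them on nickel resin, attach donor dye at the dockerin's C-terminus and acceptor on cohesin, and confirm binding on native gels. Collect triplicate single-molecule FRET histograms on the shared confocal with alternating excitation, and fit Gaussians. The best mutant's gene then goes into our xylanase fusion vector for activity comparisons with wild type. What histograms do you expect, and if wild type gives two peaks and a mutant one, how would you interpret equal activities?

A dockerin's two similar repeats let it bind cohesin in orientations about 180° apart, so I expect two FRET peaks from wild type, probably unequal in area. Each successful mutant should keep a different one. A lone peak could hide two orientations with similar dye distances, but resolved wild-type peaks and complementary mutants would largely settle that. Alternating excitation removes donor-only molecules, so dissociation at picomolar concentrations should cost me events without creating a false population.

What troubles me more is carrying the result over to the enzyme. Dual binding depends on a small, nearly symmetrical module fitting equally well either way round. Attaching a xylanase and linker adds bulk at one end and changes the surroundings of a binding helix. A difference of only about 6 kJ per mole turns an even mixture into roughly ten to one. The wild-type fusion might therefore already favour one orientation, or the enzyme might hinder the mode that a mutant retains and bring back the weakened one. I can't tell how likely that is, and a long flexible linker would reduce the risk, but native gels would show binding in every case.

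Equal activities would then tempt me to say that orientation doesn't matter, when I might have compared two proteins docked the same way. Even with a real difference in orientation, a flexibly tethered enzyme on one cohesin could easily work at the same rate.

If so little energy can shift the balance, I should also ask whether my probe shifts it. Every mutant histogram tests two changes together, the substitutions and a dye that moves to a new environment when the dockerin flips. Each might partly disfavour the same mode, with only their combination erasing its peak. Wild type could still show both peaks, and more replicates would simply reproduce the bias. I can't predict its size, but our working enzyme has no dye, so it might keep much of the supposedly missing orientation.

I'll collect the histograms to rank the mutants, then seek single-molecule force measurements on the unlabelled wild-type and best mutant fusions, which also covers any effect of the xylanase. Opposite orientations may rupture differently, though I'll need to see two resolvable classes in wild type before counting them. Meanwhile, I won't call the fusion single-orientation. Equal activities could simply mean that the mutation barely changed the mixture, so they would not show that orientation is irrelevant.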